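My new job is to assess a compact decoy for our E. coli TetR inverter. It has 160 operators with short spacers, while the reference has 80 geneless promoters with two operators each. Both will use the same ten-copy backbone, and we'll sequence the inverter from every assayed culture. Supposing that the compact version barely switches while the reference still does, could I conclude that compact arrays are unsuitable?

A mutated inverter would be anyone's first thought, but the sequencing will let me exclude that.

What bothers me is calling these equal doses when the sites sit in different kinds of DNA. The effective dose is the protein actually held, and local activity can change that. Polymerase can start at the reference's promoters and may interfere with TetR there, though nobody has established this. A flat curve could then mean that the compact array leaves too little TetR to run the circuit. I'd be discarding the more potent design for working too well.

Bare operators do outcompete promoter-embedded ones for TetR, number for number, and 1,600 sites per cell is a heavy load. So I'd suspect an overdose. I'll build compact arrays of 10, 20, 40 and 80 operators, include the empty backbone, and extend the input series to drive more TetR production. Switching should return as the array shrinks. I won't quote a midpoint for the flat curve, and I'll keep the shortest array that gives the response we want.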